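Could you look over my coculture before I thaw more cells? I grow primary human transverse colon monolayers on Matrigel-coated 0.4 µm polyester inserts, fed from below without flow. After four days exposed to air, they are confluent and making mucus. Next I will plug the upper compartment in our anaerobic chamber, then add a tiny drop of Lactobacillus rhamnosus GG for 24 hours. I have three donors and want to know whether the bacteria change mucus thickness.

Change the support first. Your inserts suit aerobic culture, but anaerobic gas plus even a probiotic can kill or detach most cells. Use 8 µm polyester carrying an anchored, dried collagen film. Large pores alone prevent confluence.

1. Plasma-treat the membrane for 5 minutes. Apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry.
2. Gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold for 30 minutes at 37 °C.
3. Unmold, dry at 40 °C for at least 5 hours, and rinse three times with water.
4. Tape it to an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse with PBS, and coat with 1% Matrigel.
5. Grow cells submerged for six days, then air-exposed for four before plugging. From air exposure onward, supply 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a.

The evidence is limited, so pilot each donor through the full exposure beside your current inserts. Image whole membranes for holes, then measure mucus with 1 µm beads at center and edge.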